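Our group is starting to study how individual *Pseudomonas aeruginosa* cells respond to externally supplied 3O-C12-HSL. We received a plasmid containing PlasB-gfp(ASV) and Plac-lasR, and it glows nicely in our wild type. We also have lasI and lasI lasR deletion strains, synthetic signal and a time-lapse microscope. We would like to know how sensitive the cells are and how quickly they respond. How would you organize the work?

Settle the host before anything else, because the wrong one can leave you with no response at all.

1. Put the reporter into the ΔlasI strain, which retains chromosomal lasR. The double deletion looks tidier, but Plac-lasR can yield no detectable LasR activity, even without LacI. Your wild type has its own receptor, so its glow does not test the cassette.

2. Compare both reporter-carrying mutants for about six hours with solvent alone and with 1 µM signal. If only ΔlasI responds, treat the receptor as chromosomally supplied. Should you need the lasR deletion, express lasR from a promoter validated in your host and repeat the comparison.

3. Measure reporter decay. Move induced cells into buffer without nutrients or signal and fit F(t) = A·exp(−kt) + background. The half-life is ln(2)/k and can be about six hours despite the tag. With constant production and growth rate µ, the half-time to steady state is ln(2)/(k + µ).

4. Begin with uninduced exponential cells and film for six hours or more. Pick the endpoint from both low and high doses, because early scoring misses late responders and understates sensitivity. Resetting after withdrawal may take over half a day.

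5. Run a log-spaced pilot from about 1 nM to at least 10 µM, including a solvent control. Some setups saturate at tens of nanomolar, while others are still climbing at 1 µM. Confirm a plateau, then space doses closely around the midpoint you observe.

6. Report intensity as well as fraction ON, since the fraction saturates sooner. Measure growth at every dose, because slower division dilutes GFP less and makes cells brighter.

The evidence on receptor supply and timing is narrow, and findings elsewhere are mixed. Lac promoters work in some *Pseudomonas* constructs, and faster growth should shorten the delays, so rely on your own results from steps 2, 3 and 5.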